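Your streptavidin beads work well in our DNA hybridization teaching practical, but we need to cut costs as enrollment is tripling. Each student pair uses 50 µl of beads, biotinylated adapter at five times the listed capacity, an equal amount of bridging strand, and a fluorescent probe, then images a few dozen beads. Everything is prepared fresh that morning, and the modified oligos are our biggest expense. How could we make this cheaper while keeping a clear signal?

Scale down the beads first, and the oligos with them. Each pair images a few dozen beads, while 50 µl of a typical stock contains millions. Try 5 µl per pair with a tenth of each oligo. Brightness depends on the probe bound per bead, so the signal should hold, and this change alone more than covers tripled enrollment.

There are further savings to be had:

- Cut the adapter from five times capacity to about 1.5 times, since biotin binding is efficient. Check that you are using the capacity for oligos, as the figure for free biotin is higher.
- Wash away unbound adapter, then add bridging strand and probe at one to two times capacity, washing after each. Leftover strands otherwise capture the next component in solution.
- Order a year's supply at once and freeze single-class aliquots in TE at −20 °C, with the probe protected from light. The unmodified bridge usually needs only desalting.
- Prepare one batch of adapter-coated beads for all sessions, unless coating is part of the lesson. They should keep for several weeks at 4 °C with preservative, but must not be frozen.

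The main risk at this scale is losing an almost invisible pellet. Use low-binding tubes, include 0.05% Tween 20, and keep washes at 100 to 200 µl. Run the binding steps in about 20 µl so that the oligos stay concentrated. If students still lose their beads, give them 10 µl of stock, or add cheap uncoated beads of a clearly different size as a carrier.

Before term, compare your current recipe with the small version at full, half and quarter probe amounts, using identical exposures on the teaching microscopes. Try a tenth and a hundredth too, since a probe binding through an adapter and bridge may reach far fewer sites than the listed capacity, though this is uncertain for your strands. Include a control without the bridge, and choose one step above the lowest amount that is clearly brighter than it, to allow for student pipetting. If you later add different targets, change only the inexpensive bridge and keep the same adapter and probe.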